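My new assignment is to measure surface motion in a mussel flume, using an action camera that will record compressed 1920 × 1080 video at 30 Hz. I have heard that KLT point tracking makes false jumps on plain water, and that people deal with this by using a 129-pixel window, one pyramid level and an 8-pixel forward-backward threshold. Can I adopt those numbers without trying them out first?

I cannot assume they transfer. The jumps, and the loss of most tracks at 0.25 pixels, are known from MATLAB's PointTracker on uncompressed, fixed-camera video of flowing water at 512 × 512 and 60 Hz. There, the big window and single level jointly reduce jumps while running more slowly, and 8 pixels is adequate without being proven best. My resolution, frame rate and compression all differ, so I have reason to check both the defaults and their replacement.

I will take one short clip and use identical seeds in four configurations: windows of 31 and 129 pixels, each with one and with three levels. For each, I will count surviving tracks and visible false jumps at thresholds of 0.25, 2 and 8 pixels. I need to watch the overlays, because more survivors does not mean better accuracy.

I will adopt the window and depth that follow the visible motion with few jumps, taking the smaller window if they tie, along with the tightest threshold that leaves me enough tracks.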